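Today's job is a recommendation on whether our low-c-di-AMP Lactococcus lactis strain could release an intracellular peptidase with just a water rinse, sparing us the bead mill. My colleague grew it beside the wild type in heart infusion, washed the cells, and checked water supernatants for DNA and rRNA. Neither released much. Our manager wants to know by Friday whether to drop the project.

The natural first move is to reject the strain on that gel. However, growth in heart infusion can protect this kind of mutant through the washes and into the water, so I might discard a useful host.

I will dilute both starters 1:100 into unsalted glucose-yeast extract broth, harvest near OD600 0.5 and redo the rinse. One additional mutant culture gets 0.2 M NaCl, purely to check that protection returns. If the unsalted mutant gives the strongest bands, I will measure released peptidase before recommending anything, since gels cannot establish yield.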